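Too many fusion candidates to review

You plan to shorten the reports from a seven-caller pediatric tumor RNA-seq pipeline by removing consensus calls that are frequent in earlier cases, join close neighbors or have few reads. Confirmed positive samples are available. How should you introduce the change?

Exempt known pathogenic pairs from the filters whenever at least two callers agree. Consensus alone won't save a real fusion that looks common among earlier calls. That loss is known from only one pair in a synthetic control, so test your own table.

Unlisted drivers stay unprotected. Run your positives with filters off, on, and on with the exemption, then check each lost fusion's frequency, gene spacing and reads to find which filter removed it. Confirm rescued calls independently, and enable frequency filtering only together with the exemption.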